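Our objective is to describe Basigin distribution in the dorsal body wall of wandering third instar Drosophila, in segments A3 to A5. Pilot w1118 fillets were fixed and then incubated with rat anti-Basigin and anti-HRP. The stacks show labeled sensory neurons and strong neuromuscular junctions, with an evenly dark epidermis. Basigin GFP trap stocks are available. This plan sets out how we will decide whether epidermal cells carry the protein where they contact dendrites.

All epidermal conclusions will be drawn from fillets exposed to primary antibody while still alive. The pilot stacks will serve only for neuronal and junctional Basigin. Fixing first can abolish detectable epidermal staining while sparing those structures, so their brightness will not count as quality control for the epidermis.

Samples will be prepared in this order.

1. Each newly dissected, unfixed fillet will receive rat anti-Basigin for 15 minutes at room temperature, initially at 1:100 in saline containing no detergent.
2. Three PBS rinses will follow, each lasting 3 minutes.
3. Fixation will begin at once, in 4% paraformaldehyde for 18 minutes at room temperature with gentle agitation.
4. Washing, permeabilization and blocking will use 0.3% Tween-20, a provisional concentration. The antibody reportedly requires this detergent in place of Triton X-100, although substituting it does not rescue fixed-first epidermis.
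5. Anti-HRP will then be added to trace dendrites, and anti-Coracle to show septate junctions and sites of dendrite enclosure.
6. Secondary incubation, final washes and mounting will remain free of Triton.

Every session will include fixed-first and no-primary siblings, acquired at the same laser power and gain. Dilution will be optimized on epidermal signal alone.

We will score the epidermis as positive when its cell borders stand above the no-primary background. We expect border labeling and labeling along some dendrite segments, overlapping Coracle. Since antibody can cluster protein on living membranes, and a tag can shift localization, we will require a similar pattern in independent GFP traps.

Dendrite-associated signal will not automatically be assigned to neurons. Tagged Basigin expressed solely in the epidermis also follows dendrites, so we will use epidermal knockdown to test the source and specificity of the staining.

The approach has only qualitative support from one antibody. Our conclusions will depend on these controls and will cover accessible surface Basigin, leaving intracellular pools unassessed.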